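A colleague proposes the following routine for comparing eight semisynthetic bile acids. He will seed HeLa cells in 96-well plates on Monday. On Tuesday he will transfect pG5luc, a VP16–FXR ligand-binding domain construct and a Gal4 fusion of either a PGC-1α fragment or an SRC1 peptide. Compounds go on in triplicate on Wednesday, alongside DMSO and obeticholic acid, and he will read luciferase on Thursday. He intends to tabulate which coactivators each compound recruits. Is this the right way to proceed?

The schedule is fine, but the transfection needs a comparison with and without RXR before the table can be trusted. Gal4 gets the coactivator onto the reporter, which makes FXR's usual partner seem dispensable. For this domain in HeLa cells, however, added RXR changes which ligands score.

As written, the PGC-1α arm will show no apparent response even to obeticholic acid. The SRC1 arm is more deceptive. Its positive control will respond weakly, suggesting that all is well, although real agonists such as chenodeoxycholic acid and lithocholic acid stay silent at 10 μM. Cotransfecting RXR brings out the PGC-1α response and the SRC1 responses to those weaker ligands. Any modest agonist among his eight could therefore be wrongly entered as inactive.

I recommend a pilot plate. Each well should receive 5 ng of the FXR hybrid, 5 ng of the relevant Gal4 hybrid and 50 ng pG5luc. One group should also get RXR that is fused to neither Gal4 nor VP16, with empty vector bringing all groups to the same total DNA. He can borrow 5 ng from transactivation protocols as a trial RXR dose, then titrate to the least that does the job.

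Both groups need DMSO, obeticholic acid and a weaker agonist such as chenodeoxycholic acid. A further group, with RXR present and empty VP16 replacing the FXR hybrid, will test whether any new signal depends on FXR. He should plot the DMSO readings next to the fold changes so that background shifts are visible.

The table's heading should read "Recruitment in the presence of RXR." A claim about what FXR binds unaided would require purified protein.

When the pilot shows an FXR-dependent response that needs RXR, he should lock in that dose for all eight compounds and then follow his Monday-to-Thursday schedule.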